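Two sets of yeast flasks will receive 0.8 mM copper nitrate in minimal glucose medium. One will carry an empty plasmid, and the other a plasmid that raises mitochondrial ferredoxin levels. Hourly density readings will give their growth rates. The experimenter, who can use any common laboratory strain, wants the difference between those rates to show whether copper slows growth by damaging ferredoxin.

Use Hap1-defective BY4741 with its antioxidant genes intact. Suppose growth follows min(A, C), where A is the rate that surviving ferredoxin supports and C is the ceiling set by everything else. Overexpression raises A, which helps only if A < C. A mild respiratory defect may create that condition. W303 or HAP1-complemented cells may keep A above C, concealing real damage. There, lower A with a weakened allele and test barely inhibitory copper. In antioxidant mutants, extra clusters may lower C, cancelling or reversing the gain. This model is unproven, so compare backgrounds yourself.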